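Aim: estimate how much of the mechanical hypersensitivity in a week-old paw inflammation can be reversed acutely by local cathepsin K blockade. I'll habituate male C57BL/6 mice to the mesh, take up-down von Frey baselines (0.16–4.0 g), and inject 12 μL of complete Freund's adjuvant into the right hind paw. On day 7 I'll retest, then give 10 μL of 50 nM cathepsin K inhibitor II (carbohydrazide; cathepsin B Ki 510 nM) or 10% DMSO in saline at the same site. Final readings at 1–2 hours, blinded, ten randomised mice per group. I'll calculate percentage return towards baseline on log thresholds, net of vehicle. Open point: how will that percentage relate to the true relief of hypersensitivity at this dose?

Your percentage will track relief as long as thresholds rise because sensitisation has eased and the filaments can register the change.

A drug that dulled normal touch would also raise thresholds, and vehicle subtraction wouldn't remove that. But you are injecting only 0.5 pmol, at a concentration about tenfold below the cathepsin B Ki even before dilution in the paw. Simple competitive binding gives at most about 9% occupancy of that enzyme. Local anaesthetics generally need high micromolar to millimolar concentrations, so numbness would require a remarkably potent, unrelated action that nothing here suggests. The amount is also far too small to make sedation or motor impairment credible. Any effects of the DMSO, needle and retesting are shared with the vehicle group.

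The 0.16 g lower limit deserves a little more attention, because inflamed paws can approach it. If true thresholds lie below it, the first part of any recovery is invisible. As an illustration, with a 1.0 g baseline, recovery from 0.12 to 0.40 g is 57% on a log scale, but reads as 50% if the starting value is recorded as 0.16 g. Serious distortion would need many mice well below the limit. I would roughly expect day 7 thresholds of one to a few tenths of a gram, making this a modest bias, and your pre-dose readings will show it. Keep 0.04 and 0.07 g filaments available in case animals repeatedly respond to the lightest one.

I would expect the vehicle-corrected percentage to be a fair estimate of true relief, with no reason to anticipate inflation from numbness and perhaps slight understatement if some mice reach the floor. Report it as the reversal produced by this dose at 1–2 hours, since such a small local dose may not achieve complete cathepsin K blockade.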